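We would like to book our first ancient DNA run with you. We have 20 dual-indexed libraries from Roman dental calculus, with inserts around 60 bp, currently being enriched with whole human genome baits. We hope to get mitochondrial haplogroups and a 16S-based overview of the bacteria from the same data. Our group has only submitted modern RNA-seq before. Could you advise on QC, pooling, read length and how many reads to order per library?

I'd start with 5 million read pairs per captured library at 2 x 75, but please also send uncaptured aliquots for the bacteria. Whole-genome capture can roughly halve the share of 16S reads that can be assigned to taxa, even when the overall 16S proportion holds steady. If any library has not yet gone into capture, set some aside now.

Order about 10 million pairs per uncaptured library and profile all the reads with MetaPhlAn or Kraken2, since 16S makes up well under 1% of them and 60 bp fragments classify poorly. That brings the order to about 300 million pairs.

If only captured material remains, a phylum-level 16S overview is still realistic. Budget about twice the depth you would need without capture, and check assigned counts and duplication on the first run before topping up. As a starting estimate, 10,000 16S reads that would assign at 40% without capture will give about 2,000 assigned reads, enough for a broad profile. For finer ranks, treat the results as provisional, or make new libraries from leftover extract.

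Haplogroups are uncertain with these baits, because calculus usually contains under 1% human DNA and whole-genome enrichment is often modest. Tenfold mitochondrial coverage needs about 2,800 unique mitochondrial reads, so use the first run to see who will get there. Top up libraries with low duplication, and move the rest to mitochondrial capture, after which 1 to 2 million pairs usually suffice.

For QC, send a TapeStation or Bioanalyzer trace and a qPCR concentration for each library. Expect a peak near 195 bp with standard adapters. Dimers at about 120 to 140 bp sequence preferentially, so remove them, but avoid the 0.8x bead cleanup common in RNA-seq, which would lose much of your library. Gel-based size selection is safer for stubborn dimers.

Pool by qPCR molarity in proportion to the reads wanted, and include extraction and library blanks at about a tenth of a sample's share. Captured and uncaptured aliquots with the same indexes must go in separate lanes or runs, or their reads cannot be told apart. Please send the index list and any UDG treatment details with your booking.

Adapter read-through is normal here, as is damage at read ends. Trim and merge the pairs, keep reads of at least 30 bp, and check damage with mapDamage.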